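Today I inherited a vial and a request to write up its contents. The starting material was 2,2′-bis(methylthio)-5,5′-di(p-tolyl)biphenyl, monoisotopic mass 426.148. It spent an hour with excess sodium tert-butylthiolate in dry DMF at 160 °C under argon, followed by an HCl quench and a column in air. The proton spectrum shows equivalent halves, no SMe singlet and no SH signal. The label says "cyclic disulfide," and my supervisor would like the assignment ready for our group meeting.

A symmetric spectrum without SMe or SH signals does not tell me how many sulfurs remain. Under these conditions, a 2,2′-bis(methylthio)biaryl can expel one sulfur and give mainly the dibenzothiophene, which has the same coupling pattern as the disulfide. That is my leading candidate, and the label may be 32 mass units too heavy.

My first and most important job is to obtain a high-resolution mass spectrum with soft ionization. The dithiol would be M − 28.031, the disulfide M − 30.047 and the dibenzothiophene M − 62.019. Here those neutral masses are about 398.12, 396.10 and 364.13, which I must adjust for the ion observed. If the lightest ion could be a fragment, I will request sulfur analysis.

While I wait, I will find the protons ortho to the biaryl bond, recognizable by couplings of no more than about 2 Hz. A planar dibenzothiophene makes them deshielded bay protons, so a narrow signal at roughly δ 8.2 to 8.7 in CDCl₃ would be an early sign of closure. The twisted dithiol or disulfide should appear further upfield, although I need similarly substituted compounds for comparison.

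Next I will treat a little material with borohydride. A disulfide should give a thiol that can be reoxidized, whereas the dibenzothiophene should be unchanged.

For firm confirmation, I can brominate dibenzothiophene at positions 2 and 8, perform a Miyaura borylation and attach the tolyl groups by Suzuki coupling with 4-bromotoluene. Those positions correspond to my 5 and 5′, so the spectra should match if the ring has closed.

The evidence for this closure is narrow, and its mechanism, scope and temperature threshold are unknown, so I will draw nothing until I have the mass. If we need both sulfurs, I will try shorter or cooler reactions and count the sulfurs each time.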